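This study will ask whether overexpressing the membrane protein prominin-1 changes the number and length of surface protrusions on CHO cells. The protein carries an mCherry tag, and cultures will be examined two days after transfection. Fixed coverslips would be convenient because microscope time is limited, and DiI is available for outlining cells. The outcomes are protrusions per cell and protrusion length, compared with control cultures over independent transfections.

**Primary measurement.** Protrusions will be traced in the mCherry channel. In fixed cells overexpressing another membrane protein, M6a, DiI-C18 labels induced tubules only in part, so identical staining can understate a difference between groups. Whether that applies to our cells is unknown, and no dye will supply measurements until its coverage has been verified.

**Control and scoring.** The comparator will be an mCherry-tagged membrane protein that does not induce protrusions, matched for expression and delivery to the surface. Our starting rule will be to count protrusions exceeding 5 µm. We will confirm in the pilot that this cutoff suits these cells, then hold it constant.

**Pilot.** We will record the tag in about 5–10 living cells per group, taking several frames exposed for the finest protrusions. The same cells will be imaged after fixation and any staining. Repeat tracings and successive live frames will define background variation. This step is needed because fixation removes or shortens protrusions in some cells, and two channels from a fixed cell cannot reveal something that both have lost.

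**Optional shared stain.** If a common outline is required, we will try NBD-C6-sphingomyelin, which reaches the ends of M6a tubules but has not been validated for counts or lengths. Cells will receive 4% paraformaldehyde for 30–60 minutes, followed by 5 µM dye in PBS for 1–3 hours at room temperature. Each channel will be traced without sight of the other, and a stain that omits tagged protrusions or tips will be excluded. Any antibody will be applied after fixation.

**Decision rule.** If mCherry counts or lengths decline beyond background variation in either group, both groups will be measured alive with brief, low-intensity exposures. If neither declines, the main analysis will use mCherry tracings from fixed coverslips.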